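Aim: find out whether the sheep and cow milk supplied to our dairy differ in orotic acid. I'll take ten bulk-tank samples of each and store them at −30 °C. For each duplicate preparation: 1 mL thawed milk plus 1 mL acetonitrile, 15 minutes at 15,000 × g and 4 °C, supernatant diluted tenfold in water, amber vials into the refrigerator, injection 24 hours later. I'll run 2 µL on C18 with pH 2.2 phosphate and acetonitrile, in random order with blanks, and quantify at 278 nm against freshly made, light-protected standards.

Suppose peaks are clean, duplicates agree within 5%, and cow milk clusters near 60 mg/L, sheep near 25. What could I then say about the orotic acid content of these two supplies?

A wrong result with clean peaks, good blanks and matching duplicates would most likely originate in the precipitation step, which the standards never undergo and the duplicates share. Sheep milk contains more fat and protein, so its larger pellet might remove more orotic acid. To turn 60 mg/L into 25, however, recovery from sheep milk would have to be only about 40% of that from cow milk. Orotate is a small, water-soluble anion with little affinity for fat or casein, and liquid trapped in the pellet does not lower the concentration above it. Differences in solids volume should contribute roughly a few percent, and would tend to raise the sheep result.

The cold spin deserves a second look, because lactose and salts can encourage chilled acetonitrile and water to separate. Orotate would favour the lower, aqueous layer. At this ratio and temperature any upper layer should be small, and the two milks have similar lactose contents, so both would be modestly concentrated. Accidental sampling across layers would tend to spoil duplicate agreement. A glance at the tubes is sensible, but a consistent 2.4-fold artefact is implausible.

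Finally, the samples wait while the standards are fresh, so storage losses would go unseen. Orotic acid is stable in frozen milk, though, and a day in cold, dark, largely deproteinised solution offers no credible route to losing over half of it from one species alone.

The supported conclusion is that the sampled cow supply contains about 2.4 times as much orotic acid as the sheep supply, approximately 60 against 25 mg/L, a difference of 35 mg/L. Spike recovery in each milk would refine the absolute values but is unlikely to alter the comparison. The finding applies to these supplies over the sampling period, with species, breed, feed and lactation stage all potentially contributing.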